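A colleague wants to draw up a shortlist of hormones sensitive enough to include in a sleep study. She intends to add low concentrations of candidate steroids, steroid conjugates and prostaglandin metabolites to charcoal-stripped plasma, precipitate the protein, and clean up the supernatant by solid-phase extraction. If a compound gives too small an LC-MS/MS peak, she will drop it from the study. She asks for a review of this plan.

Recovery of these compounds from spiked, stripped plasma depends on what happens before precipitation. A short proteinase K digestion increases it, and phosphoric acid, often added to release bound hormones, decreases it. By precipitating directly, she risks dropping borderline candidates that a better preparation would keep. Acidifying would increase that risk.

She should mix 250 µL plasma with internal standards, then add 5 µL of 20 mg/mL proteinase K and 5 µL of 0.25 M calcium chloride. Fifteen minutes at 37 °C and 2000 rpm is a workable starting incubation. Only then should she add 125 µL of 0.1 M zinc sulfate and 250 µL cold methanol, shake, and centrifuge in the cold.

The polar candidates also need a weak loading solvent to stay on the sorbent. Combining 375 µL supernatant with 225 µL water gives about 25% methanol, suitable for conditioned HLB. She can wash with water and 5% acetonitrile, elute with acetonitrile, dry and reconstitute.

I recommend that she build the shortlist from these digested, unacidified extracts.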